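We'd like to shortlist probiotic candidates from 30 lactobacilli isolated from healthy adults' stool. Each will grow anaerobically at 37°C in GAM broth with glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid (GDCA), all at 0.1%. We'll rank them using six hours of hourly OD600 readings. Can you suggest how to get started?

GAM can gradually set solid with 0.1% GDCA, which would undermine your ranking. This is far from thoroughly confirmed, so check it first. Incubate 0, 0.05% and 0.1% GDCA and the other salts at 0.1%, with and without cells, under assay conditions. Tilt the tubes hourly for six hours. If thickening requires cells, check every isolate.

Keep 0.1% GDCA if it stays fluid. Otherwise, screen all isolates at 0.05%, or lower if that thickens, and report the unequal doses. If you need more GDCA than the broth allows, score growth on MRS agar.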